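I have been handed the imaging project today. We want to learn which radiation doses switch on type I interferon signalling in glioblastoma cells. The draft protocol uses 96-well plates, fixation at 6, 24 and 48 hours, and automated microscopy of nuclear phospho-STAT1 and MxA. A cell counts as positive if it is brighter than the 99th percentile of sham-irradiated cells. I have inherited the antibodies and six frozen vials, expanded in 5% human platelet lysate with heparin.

My threshold assumes that sham cells are resting. Platelet lysate can turn on IRF3, STAT1 and interferon genes in glioblastoma cells, yet this rule will call 1% of sham cells positive however bright they are. A raised threshold could bury a radiation response, or primed cells could overreact. Halving the lysate is no answer, as signalling also occurs at 2.5%. I need a reference grown without it.

1. I will thaw in the familiar medium and, at the first passage, move part of the culture to 10% fetal bovine serum (FBS) without heparin. I will keep the rest in lysate and add an FBS plus heparin arm.
2. I will wait two or three passages. That is a guess, since nobody knows how quickly the activation fades.
3. I will image untreated cells from each arm at equal density at all three timepoints. Most importantly, I will use identical exposures and one threshold, set on FBS sham cells.
4. In three independent cultures, I will blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA. Expression is 2^(−ΔΔCt), where ΔCt is target minus reference gene Ct and ΔΔCt subtracts the FBS sham ΔCt.
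5. I will proceed when the FBS baseline stays low across passages, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If the baseline stays high, I will adapt for longer or find stock that has never seen lysate.
6. I will bank the adapted cells and run every dose and sham in one FBS lot.

The evidence rests on one line and one product used with heparin, so equally low baselines and similar responses would let me keep lysate. If I am forced to keep it regardless, I will use early passages, because growth can falter by about the fifth, and confirm the findings without it.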